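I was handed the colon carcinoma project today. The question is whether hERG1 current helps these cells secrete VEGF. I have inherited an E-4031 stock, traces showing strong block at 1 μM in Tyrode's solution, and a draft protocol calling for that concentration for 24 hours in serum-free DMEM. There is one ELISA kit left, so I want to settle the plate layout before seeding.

Those traces only establish block in Tyrode's. Even serum-free medium can weaken a blocker within minutes, so unchanged VEGF would be inconclusive. I don't know whether E-4031 is affected.

I'll try 1, 3, 10 and 40 μM on clamped hERG1 cells, using fresh saline, medium warmed for 15 minutes, and medium kept with cells for 24 hours, alongside drug-free controls. Percentage block is 100 × (1 − treated tail current / untreated tail current).

My plate must include a dose that still blocks strongly at 24 hours. If 1 μM does, it stays. Anything higher needs specificity controls.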